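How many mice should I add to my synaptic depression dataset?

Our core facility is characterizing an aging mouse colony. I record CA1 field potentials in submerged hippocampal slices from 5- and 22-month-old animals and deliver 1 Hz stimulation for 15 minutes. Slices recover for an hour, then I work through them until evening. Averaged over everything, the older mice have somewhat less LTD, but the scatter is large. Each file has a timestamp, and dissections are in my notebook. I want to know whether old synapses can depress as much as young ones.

Before ordering mice, subtract the dissection time from each train's start time, and plot LTD against that interval for each age.

In rat slices, 1 Hz LTD is largely absent for the first three hours and then grows, more slowly in old tissue. An all-day average therefore mixes slices that cannot yet respond, slices with a temporary age gap, and slices near their maximum. That could explain both your scatter and your difference. Merely matching times would not fix it, because at four hours the older group can still be catching up.

Fit a model with age, time and their interaction, nesting slices within mice. Look for the period in which both curves are flat, and schedule new trains there, with times balanced between groups. Start by trying 5–7 hours after dissection. That figure comes from one laboratory's male rats, so your own curves must decide whether it suits mice.

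Present 3–5 hours and 5–7 hours as separate results. The later period addresses capacity, although it could conceal a deficit that matters in the animal.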